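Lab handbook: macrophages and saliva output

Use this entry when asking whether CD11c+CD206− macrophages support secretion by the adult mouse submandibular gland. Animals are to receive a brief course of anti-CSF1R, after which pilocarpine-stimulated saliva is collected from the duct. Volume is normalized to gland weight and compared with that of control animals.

Any change in saliva reflects everything the antibody affects. It markedly reduces CD11c+CD206− macrophages, but whether CD206+ cells follow differs among labs.

1. Budget for losing both, because a borrowed schedule cannot guarantee sparing.
2. Pilot your exact schedule against matched isotype controls, using three or four mice each, to establish its effect here.
3. Obtain bead-based counts of both subsets, since proportions can conceal losses.
4. Check IBA1/CD163 sections, as flow reportedly misses some CD206+ cells.
5. Fix group sizes afterwards, and claim selective depletion only if both methods show CD206− cells alone falling.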